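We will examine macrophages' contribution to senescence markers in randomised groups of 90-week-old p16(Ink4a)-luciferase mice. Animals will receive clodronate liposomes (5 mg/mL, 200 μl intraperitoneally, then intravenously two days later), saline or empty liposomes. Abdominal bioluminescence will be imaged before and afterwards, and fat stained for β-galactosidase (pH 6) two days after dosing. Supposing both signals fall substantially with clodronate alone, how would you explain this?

The obvious reading is that macrophages account for a substantial part of the abdominal p16 reporter signal and the β-galactosidase staining in old fat. This is biologically reasonable, since macrophages accumulate in ageing tissue, can express p16 when activated, and have enough lysosomal β-galactosidase to stain at pH 6. The lack of a fall with saline or empty liposomes rules out handling and the lipid carrier.

That reading would be undone if senescent stromal cells took up the liposomes and died in sufficient numbers to explain the loss. Killing, however, requires a cell to ingest and digest enough liposomes to build up a toxic dose internally. Macrophages do this avidly, whereas fibroblasts and preadipocytes take up far less, and clodronate that leaks out crosses membranes poorly and is rapidly cleared from the circulation. Senescent cells also tend to resist apoptosis. Some stromal uptake is possible, but it is an unlikely source of a large fall in both readouts after just two doses. Staining two days later fits rapid macrophage depletion and leaves little time for wider tissue remodelling.

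The straightforward interpretation holds. A substantial share of both signals in these old mice depends on clodronate-sensitive phagocytes, principally macrophages, and most likely comes from those cells themselves. Because macrophages can carry both markers without being senescent, neither signal should be read as a direct count of senescent cells in this tissue.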